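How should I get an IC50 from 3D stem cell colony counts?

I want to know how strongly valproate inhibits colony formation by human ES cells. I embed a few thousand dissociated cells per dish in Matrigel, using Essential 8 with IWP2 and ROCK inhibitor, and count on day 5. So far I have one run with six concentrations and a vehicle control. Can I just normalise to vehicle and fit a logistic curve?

Sparse single stem cells in Matrigel often die in Essential 8 even when ROCK inhibitor is present. Your vehicle counts are therefore probably depressed before the drug does anything. Normalising cannot remove the noise of small counts, or separate drug sensitivity from an interaction with seeding stress.

I would rerun with the ingredient that E8 leaves out, serum albumin. Seed in 1% w/v albumin along with 10 µM Y-27632 and 2 µM IWP2. Expect roughly the survival you would get by swapping the albumin and Y-27632 for 10% CloneR.

After a day, change to albumin-free medium with both inhibitors and start dosing. Albumin binds valproate, so this order limits changes in free drug concentration. State that exposure began at 24 hours. Then calculate 100 × treated colonies / mean vehicle colonies and fit your curve against log concentration, using independent runs.

The albumin effect has not held up uniformly between labs. Check it first without drug, giving three dishes each to Y-27632, albumin, their combination and CloneR.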